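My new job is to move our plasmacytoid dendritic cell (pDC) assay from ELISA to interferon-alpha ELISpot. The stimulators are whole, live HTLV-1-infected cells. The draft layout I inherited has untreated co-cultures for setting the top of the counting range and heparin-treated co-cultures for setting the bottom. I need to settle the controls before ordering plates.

I should use the envelope's receptor-binding domain as my inhibition control and allow for heparin giving the strongest signal. These virions lie in intact surface matrix, probably sheltered from competition, and heparin's long, charged chains may attach that matrix to pDCs. Since the evidence is modest, I will titrate heparin within each donor, count conjugates at 4–5 hours, and check whether it changes the response to a soluble TLR7 agonist. I will measure transmission separately, because extra contacts and interferon need not mean extra infection.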